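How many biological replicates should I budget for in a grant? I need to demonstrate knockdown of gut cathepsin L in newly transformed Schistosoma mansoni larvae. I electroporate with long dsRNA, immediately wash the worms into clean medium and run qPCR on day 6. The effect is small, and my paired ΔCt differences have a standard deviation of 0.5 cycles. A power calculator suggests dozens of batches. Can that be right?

Knockdown in these larvae mostly reflects continued soaking in dsRNA, probably via the gut. Pulsing and washing yields only 0–15% for gut genes and about 50% for tegument genes, while soaking alone typically tops 75% for both.

Change delivery before budgeting: omit the pulse and keep 30 µg/ml dsRNA present for six days. You need roughly 8(s/d)² + 2 batches, where s is your standard deviation and d = −log2(1 − k) for fractional knockdown k. That means nearly forty at 15%, but three or four at 75%. Results elsewhere are mixed, so pilot the soak and recalculate.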